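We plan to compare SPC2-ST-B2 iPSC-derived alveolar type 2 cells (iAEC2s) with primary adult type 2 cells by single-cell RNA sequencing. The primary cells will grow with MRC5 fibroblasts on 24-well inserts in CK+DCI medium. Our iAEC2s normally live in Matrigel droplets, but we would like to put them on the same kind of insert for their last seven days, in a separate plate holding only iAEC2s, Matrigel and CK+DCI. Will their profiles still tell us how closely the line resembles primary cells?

We can derive the answer from what goes into a single-cell profile. The transcripts captured from a cell reflect its origin, its surroundings and the time it has spent in them. We want to learn about origin, so we would like to match the surroundings. A given condition is worth matching provided that both populations keep their identity in it.

Now apply that requirement to each part of the primary culture. MRC5 fibroblasts fail it. In CK+DCI, at five fibroblasts per iAEC2, they lower SFTPC and NKX2-1 in this line within a week, and a subset rich in KRT17, KRT8 and CLDN4 appears. The insert passes, because the format alone does not produce that change.

The proposed plate holds only iAEC2s, Matrigel and medium. The move therefore removes one difference between the groups without bringing in the ingredient that causes trouble, and the procedure follows directly.

1. On day 0, seed each primary insert with 5,000 sorted type 2 cells and 50,000 MRC5 cells. Grow them in CK+DCI without passaging.
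2. On day 14, dissociate the iAEC2 droplets. Seed 10,000 cells per insert in 50 µL of Matrigel mixed with 50 µL of CK+DCI. These cells grow faster, so the later start gives similar confluence at harvest.
3. On day 21, dissociate both cultures and sort live cells, taking the EPCAM-positive fraction from the primary inserts. Do not gate on an SFTPC reporter, since that would hide any drift.
4. Capture both on that day. Include uncultured cells from the same donors, because culture lowers maturation and immune transcripts in primary cells.
5. Compare the groups, remembering that they differ in feeders and culture time as well as origin.

Expect the iAEC2s to keep SFTPC and correlate highly with primary cells, while being more proliferative and less mature. Move them onto the inserts as planned.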